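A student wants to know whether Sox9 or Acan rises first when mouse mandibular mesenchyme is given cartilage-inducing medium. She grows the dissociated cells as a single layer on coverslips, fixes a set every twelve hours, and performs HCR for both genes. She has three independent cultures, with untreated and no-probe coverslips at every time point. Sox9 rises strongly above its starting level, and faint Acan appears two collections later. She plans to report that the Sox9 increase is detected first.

**1. When can a bright gene followed by a faint one give a misleading order, and does that apply here?**

The concern arises when dense embryonic facial tissue is fixed and stained whole. Weak early expression can be missed, making the fainter gene seem late. In that setting, onset should be called on fresh-frozen sections, because neither more probe nor a positive signal in another organ validates the negative. Poor probe access is a plausible explanation, although it is unproven.

Her cells, however, form a single layer. They meet the fixative, probes, and amplifiers directly, with no overlying tissue. Sectioning would expose nothing new, so she can use the coverslips she has.

**2. How should she analyze them?**

She should score them as an ordinary time course.

First, she images all time points with constant settings for each channel, choosing fields by the nuclear stain so that HCR brightness does not influence the selection.

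Second, she outlines the cells and measures each gene's signal per cell.

Third, she sets a background threshold for each channel from the matching no-probe coverslips and applies the same rule throughout.

Fourth, she compares induced and untreated cells at each time. This matters especially for Sox9, which is present before treatment.

Fifth, she finds the earliest collection at which each gene exceeds both background and its untreated level. She checks that the order agrees across cultures, treating each culture as one replicate.

**3. What may she conclude?**

If the cultures agree, she can report, as planned, that the Sox9 increase is detected about a day before Acan under these conditions. She should name the preparation and the twelve-hour sampling interval, which brackets each change between two collections. As with any assay, the times refer to detectable expression. The order alone does not show that Sox9 activates Acan, and it describes these cultures rather than timing in the embryo.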